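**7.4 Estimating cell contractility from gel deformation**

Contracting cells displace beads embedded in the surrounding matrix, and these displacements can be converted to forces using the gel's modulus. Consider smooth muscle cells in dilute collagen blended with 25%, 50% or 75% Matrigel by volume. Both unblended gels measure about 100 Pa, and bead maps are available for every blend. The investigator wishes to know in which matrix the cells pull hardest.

Each conversion requires that blend's own modulus. Stiffness should persist at 25% Matrigel but sink below both parent gels at 50–75%, where dilution and reduced fibril connectivity outweigh reinforcement. For small deformations, force scales with modulus times displacement, so entering 100 Pa for a gel half as stiff doubles the apparent force.

Determine G′ in triplicate for every blend (1 Hz, 1% strain, after 30 minutes at 37 °C) before ranking them. The softening is too sparsely documented for a standard correction. Even corrected forces may reflect cellular responses to softness as well as ligands.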